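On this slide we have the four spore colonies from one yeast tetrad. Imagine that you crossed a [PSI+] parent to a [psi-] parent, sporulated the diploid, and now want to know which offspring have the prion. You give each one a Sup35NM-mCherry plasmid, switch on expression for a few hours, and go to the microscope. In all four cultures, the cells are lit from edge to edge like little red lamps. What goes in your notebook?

You should write that you don't know yet. With this particular fusion, yeast carrying the prion generally look just like that. Remember that a microscope follows the fluorophore, whatever it is attached to. Here a protease probably cuts it loose, leaving it shining in solution. So repeat the experiment with Sup35NM fused to GFP, or to TagRFP-T if you want red, and treat both parents identically. Look at the [PSI+] parent first. Only when you can see its foci have you earned the right to call an evenly lit offspring negative.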